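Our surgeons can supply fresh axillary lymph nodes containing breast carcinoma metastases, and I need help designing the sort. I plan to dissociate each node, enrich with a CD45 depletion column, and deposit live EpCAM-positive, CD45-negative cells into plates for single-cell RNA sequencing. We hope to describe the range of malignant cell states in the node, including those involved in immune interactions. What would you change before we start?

I would test whether the two CD45 steps remove malignant cells. In the blood of breast cancer patients, some tumor cells stain for CD45. That does not establish the same in nodes, but it is good reason to look, because sequencing cannot reveal a population you have already discarded.

1. Omit the column for your first several nodes, and Fc-block the suspensions. Process uninvolved nodes identically for background, if available.

2. Add viability and nuclear dyes, EpCAM, and a lineage cocktail of CD3, CD14, CD16, CD19, CD20 and CD56 on one fluorophore. Put CD45 on another.

3. Index-sort live, lineage-negative, EpCAM-positive singlets, so that CD45 becomes an annotation for each well. Even in blood this retrieves only some CD45-positive tumor cells, and you will need to establish its performance in tissue.

4. Give lineage-positive, EpCAM-positive events separate plates. Circulating cells in some metastatic breast cancers carry CD3 and sometimes CD14, so the cocktail could catch malignant cells too.

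5. Image a portion of every fraction. Take most care here, because a lymphocyte stuck to a carcinoma cell produces both the double staining and a convincing immune expression signature. Look for single tumor-like cells bearing the stain themselves.

6. Ideally, compare single-cell DNA copy-number profiles with the patient's leukocytes and CD45-negative tumor cells. Collect about four times the number you need, to allow for quality failures.

7. Treat tumor-like singlets above background as candidates. If you find only leukocytes, doublets or background, record no CD45-positive tumor cells for that node.

8. Test an empty gate with a spike. Grow tumor cells for about 16 hours across a permeable insert from leukocytes, verify that they are CD45-positive and lineage-negative, and confirm recovery through your digestion and sort.

Leave the column out, keep collecting both lineage groups, and build your map of cell states from every fraction that proves malignant.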